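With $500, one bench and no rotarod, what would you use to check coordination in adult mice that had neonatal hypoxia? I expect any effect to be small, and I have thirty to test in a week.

I'd build a narrow beam and count hindpaw slips on video, which often picks up subtle deficits better than a rotarod. Materials, a mirror and a phone tripod should cost under $150.

1. Mount 1 m square beams, 12, 8 and 6 mm wide, about 50 cm above padding, with a dark goal box at the end. A small deficit may show at only one width. Mark the central 80 cm.
2. Film from the side at 60 frames per second or more, with the mirror showing the far paws.
3. Train on days one and two, with three crossings per width. Allow about six hours daily for thirty mice.
4. Test on days three and four, with three trials per width, interleaving groups at the same time of day.
5. Score blind, with slips per step on the 6 mm beam as your primary measure and crossing time as secondary. Before interpreting either, classify trials as walk, crawl (belly dragging or clasping the sides) or fail, and compare the proportion walked per mouse at each width. Crawling can leave times normal and may hide slips. This varies between models, so compare your crawled and walked trials.

Use day five for five minutes of grid walking per mouse, counting foot faults per step. If the model included carotid ligation, score each side separately and add a cylinder test for asymmetry. If nearly all walk without slipping during training, add a round dowel of about 10 mm before testing.

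Record sex, weight and litter, and account for litter in the analysis, since littermates aren't independent. Fifteen per group reliably detects only differences of about one standard deviation, so report confidence intervals, especially with a null result.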